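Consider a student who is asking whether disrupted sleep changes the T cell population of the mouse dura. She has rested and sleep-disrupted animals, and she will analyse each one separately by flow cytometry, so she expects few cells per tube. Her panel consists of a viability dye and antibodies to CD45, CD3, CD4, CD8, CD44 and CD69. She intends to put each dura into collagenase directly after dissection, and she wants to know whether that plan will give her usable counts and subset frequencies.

When would we hesitate to digest a fresh dura? We would hesitate if the cells then faced hours of PMA and ionomycin for cytokine staining. In that experiment you stimulate the whole membrane and digest it afterwards, because dural cells stimulated in suspension are reported to survive much less well. That is one laboratory's observation, without numbers, and you would check it on matched tissue.

Now look at her antibodies. Every one recognises a surface protein that is already on the cells. She has nothing to induce, so there is no stimulation to move earlier. Adding one would actually spoil her measurement, since PMA raises CD69 and lowers surface CD4. Her plan is right, so let us walk through it.

First, she perfuses each mouse so that circulating cells contribute little to the count. She peels the dura off the skullcap in ice-cold PBS, taking the same area every time.

Second, she puts it straight into 1 mL of RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. It stays there for 30 minutes at 37°C.

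Third, she vortexes, pipettes firmly and passes the suspension through a 70 µm filter. After two washes in cold PBS, the cells go into a V-bottom plate.

Fourth, she applies the viability dye and her antibodies, washes, adds counting beads and acquires as much of each sample as she can. She has no need to permeabilize.

Finally, she gates on live single T cells and reports numbers and frequencies for each mouse. Scarcity still limits her precision. A fraction p among n cells has a counting standard error of √(p(1−p)/n), so a subset making up half of 100 cells is uncertain by about five percentage points. She should keep the counts beside the percentages when she compares her groups.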